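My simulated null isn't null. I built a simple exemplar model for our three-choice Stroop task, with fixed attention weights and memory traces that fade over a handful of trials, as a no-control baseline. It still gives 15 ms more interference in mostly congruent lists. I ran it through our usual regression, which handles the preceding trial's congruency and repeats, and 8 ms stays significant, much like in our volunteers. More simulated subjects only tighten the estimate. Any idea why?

My best bet is that your model retrieves responses from further back than your regression covers. A word retrieves the response from its own last occurrence, often several trials ago. In mostly congruent lists, that is usually its congruent response, which speeds congruent trials and slows incongruent ones without any change in attention. Controlling for the preceding trial leaves lag two onwards to load on list type. That is a systematic effect, so more subjects only sharpen it.

I would check in this order:

- Before excluding trials, find each word's latest earlier occurrence within subject and block. Code +0.5 if its response matches the one required now, and −0.5 otherwise. Drop first appearances and trials with an error on the current trial, previous trial or that occurrence. Fit your regression to the remaining trials with and without this predictor. If the 8 ms vanishes, retrieving the latest episode suffices to explain it.
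- If some remains, restrict memory to one trial and rerun. If it then vanishes, older traces are responsible. With memory restored, add same-word, same-response and same-word, different-response predictors at successive lags, along with colour repeats. The residual should shrink as you cover the memory span.
- If it survives with one-trial memory, suspect the repetition coding. Separate complete repeats, word-only repeats, colour-only repeats and cases where the previous word becomes the current colour, and let their effects vary with congruency.
- If it survives with retrieval switched off, look for a bug in list generation or analysis, or another adaptive component, such as a threshold that tracks recent response times.

For the volunteers, the adjusted 8 ms does not by itself demonstrate control or accumulated contingency learning, although it rules out neither. The latest occurrence may not explain the whole effect in every task, so check by adding the same predictor to their data. Then fit the model's decay and retrieval strength without targeting the list effect, run it on their exact sequences, and apply the same analysis. Repeat this a thousand or so times at your real sample size, across plausible parameters, and compare the human estimate with that distribution instead of zero.

For the next experiment, bias the lists with one set of inducer items and measure interference on diagnostic items that are 50% congruent in both lists and share no words or colours with the inducers. That usually means at least four colours, in two pairs. Simulate the design first to confirm that your baseline gives zero on the diagnostic items.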